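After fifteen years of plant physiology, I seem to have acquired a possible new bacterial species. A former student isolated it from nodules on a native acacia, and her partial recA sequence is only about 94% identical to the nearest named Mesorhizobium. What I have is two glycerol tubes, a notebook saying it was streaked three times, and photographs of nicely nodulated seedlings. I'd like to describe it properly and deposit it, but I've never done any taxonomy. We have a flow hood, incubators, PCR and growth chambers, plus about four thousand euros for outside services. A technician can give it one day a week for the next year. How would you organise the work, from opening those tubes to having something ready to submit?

Sequence the genome first, since recA only suggests novelty. Revive one tube on yeast mannitol agar at 28 °C, purify by dilution plating, recheck recA and freeze ten vials. If two colony types keep reappearing, suspect a clinging companion: before freezing, vortex a colony at maximum speed for five minutes in buffer with dilute sodium deoxycholate, replate and check that each type breeds true. Check collecting permits and Nagoya obligations now, as these can block deposition.

By month three, get a complete genome (allow €700) and run TYGS. Proceed if ANI is below 95 to 96% and digital DNA hybridisation below 70% against the closest type strains.

Then start deposits in two collections in different countries, since certificates take months. Spend months four to nine comparing growth, substrate use and fatty acids alongside three or four nearest type strains (allow €2,000), and repeat nodulation with uninoculated controls and reisolation.

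Use the last quarter to write for IJSEM, with 16S and genome trees, ideally with a rhizobial taxonomist.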